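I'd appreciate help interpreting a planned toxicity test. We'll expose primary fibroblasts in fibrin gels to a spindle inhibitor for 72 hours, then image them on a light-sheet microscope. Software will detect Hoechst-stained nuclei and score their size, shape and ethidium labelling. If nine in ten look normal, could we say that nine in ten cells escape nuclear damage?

Consider how a cell qualifies for that percentage: it has to retain a signal from the structure you may be damaging. Wherever injury extinguishes such a signal, the healthier cells are left to represent everyone. With fluorescent reporter viruses, dying cells can go dark while still attached, so the most advanced infections are scored as uninfected.

If your fibroblasts lose nuclear staining, they will leave both numerator and denominator, and the inhibitor will look too gentle.

I can only suspect this for your drug. However, high-dose FDI-6 can leave about half of renal carcinoma cells without a Hoechst-visible nucleus, for reasons unknown, and ethidium is no dependable warning. Run a pilot with 2 µM calcein-AM for 30 minutes and define cells by their bodies, keeping thin, protruding ones. Classify each nucleus as intact, fragmented or undetectable, and report each class as a fraction of all cells. The undetectable fraction should be near zero in vehicle gels. If it rises with treatment, include it as an outcome.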